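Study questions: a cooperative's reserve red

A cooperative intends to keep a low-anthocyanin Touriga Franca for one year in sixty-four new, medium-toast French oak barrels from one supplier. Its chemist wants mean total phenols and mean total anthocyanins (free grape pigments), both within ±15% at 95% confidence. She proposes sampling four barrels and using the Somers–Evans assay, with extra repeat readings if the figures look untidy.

**1. Will her proposal deliver both means?**

It will deliver only total phenols. In this wine and wood, Somers–Evans anthocyanins vary about ten times more between barrels, with a coefficient of variation (CV, standard deviation divided by mean) of 30–50%. The confidence interval extends t × CV/√n either side of the mean, where n counts barrels and Student's t has n − 1 degrees of freedom. At a CV of 40%, four barrels give 3.18 × 40/2, or about ±64%. Extra readings cannot rescue this, since repeats of one sample vary by about 15%, well below the spread among barrels.

**2. What should she do before enlarging the job or giving up on anthocyanins?**

She should pilot a second assay. Liquid chromatography and the pH-differential assay can give CVs of just 3–10% in other barrel-aged reds, and the pilot will show whether her wine shares that benefit.

Near the year's end, she takes two separate samples from each of five or six matched barrels. She runs Somers–Evans in triplicate, assaying each barrel's two samples on different days, and puts the same samples through the second assay. She then calculates a rough between-barrel CV for each assay.

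If Somers–Evans gives about 10% or less, she keeps it. If it gives more, and samples from one barrel differ as much as barrels do, she fixes handling and day-to-day consistency and repeats the pilot. If paired samples agree and only Somers–Evans varies widely, she tries the other assay first. If they agree and both vary widely, she needs more barrels.

**3. How does she settle the final number?**

She solves n = (t × CV/15)² for her most variable essential measure, updating t as n changes. A CV of 10% calls for about five barrels, 30% for eighteen and 40% for thirty. Color intensity would be cheaper, but her question concerns free pigment. She should therefore sample the calculated number or, if money runs short, as many as she can afford and report the wider interval.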